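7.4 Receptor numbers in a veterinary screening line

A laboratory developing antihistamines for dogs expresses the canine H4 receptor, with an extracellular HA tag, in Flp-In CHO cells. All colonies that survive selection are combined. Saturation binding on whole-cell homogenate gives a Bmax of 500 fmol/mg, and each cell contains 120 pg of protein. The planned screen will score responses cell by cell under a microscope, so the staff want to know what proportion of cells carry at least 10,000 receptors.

Binding alone cannot supply this proportion. A narrow curve around the mean would put nearly every cell above the cutoff, but selection guarantees only drug resistance. Despite their common integration site, pools express some receptors evenly and others at anything from undetectable to very high levels. How often this happens is not established, so treat the shape as unknown.

1. Find the mean. M = 0.602 × Bmax (fmol/mg) × protein per cell (pg), which here is about 36,000.

2. Measure individual cells by flow cytometry or imaging, setting the threshold with parental CHO cells. In images, count nuclei so that unstained cells are included.

3. Match the compartment to the radioligand. Anti-HA staining of chilled live cells reports surface receptor, whereas permeabilised cells report the total, usually the better match for a homogenate. Cells with dim surfaces may hold much receptor inside.

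4. Subtract background, scale the intensities to average M, and resample them. Alternatively, give a negative fraction f zero receptors and the remainder a mean m = M/(1 − f). For lognormal expressers with coefficient of variation c, set σ² = ln(1 + c²) and μ = ln(m) − σ²/2. Count the simulated cells above 10,000.

5. Until staining is available, keep M fixed and cross f = 0, 0.25 and 0.5 with c from 0.35 to 1.5. These values are only stress tests. When predicting responses, also give negatives a small count, since undetectable receptor may signal. Here the proportion above the cutoff runs from nearly all cells to under half, so measurement is necessary.

6. Verify that the simulation matches M, the negative fraction and the bright tail. If possible, co-stain a signalling readout and compare positive and negative cells in each well.

If the screen requires even expression, sorting the brightest tenth may help. Both binding and staining must then be repeated.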